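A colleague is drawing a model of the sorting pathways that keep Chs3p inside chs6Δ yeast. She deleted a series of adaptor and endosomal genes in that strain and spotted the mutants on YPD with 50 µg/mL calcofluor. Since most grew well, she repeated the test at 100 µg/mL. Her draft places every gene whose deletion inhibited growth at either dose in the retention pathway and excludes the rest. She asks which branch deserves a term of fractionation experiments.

Retest the mutants on synthetic complete agar with 50 µg/mL calcofluor, buffered with 70 mM potassium phosphate at pH 7.0, before choosing a branch. Her model could be wrong in both directions, because YPD can mask partial chitin restoration and the doubled dose can inhibit trafficking mutants without extra chitin. Evidence for these errors is limited, so she should calibrate with chs6Δ, weakly restored chs6Δ apl6Δ and unrestored chs6Δ apl1Δ, using matching dye-free plates. She should then measure chitin in sensitive strains and doubtful negatives, and fractionate those that reproducibly exceed chs6Δ.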